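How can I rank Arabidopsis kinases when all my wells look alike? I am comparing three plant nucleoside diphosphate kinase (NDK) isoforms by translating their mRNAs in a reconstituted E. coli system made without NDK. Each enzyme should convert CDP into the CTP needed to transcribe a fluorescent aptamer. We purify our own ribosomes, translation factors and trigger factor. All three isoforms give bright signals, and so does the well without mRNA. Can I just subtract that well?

Subtraction cannot recover differences if the background already supplies all the CTP that transcription can use. The likely source is E. coli NDK in your components, where even a trace impurity can amount to nanomolar enzyme.

The most useful change is to remove trigger factor. This chaperone is dispensable for translation and can remain rich in NDK activity after purification that cleans everything else. If an isoform needs it to fold, use only a batch you have shown to be clean. Then proceed as follows.

1. Test each component before and after cleaning, at twice its working concentration. Incubate for two hours at 37°C with 2.5 mM ADP and 1.25 mM CTP in 100 mM HEPES-KOH (pH 7.6), 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Measure ATP fluorometrically. Run a control without CTP, because myokinase needs only ADP.

2. Put all remaining tagged proteins through two affinity columns in succession. Begin with high salt and nonionic detergent, adjusting the washes according to the assay.

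3. Make ribosome buffer from 20 mM HEPES-KOH (pH 7.6), 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute ribosomes twentyfold in this buffer plus 0.33 M KCl, 1% Triton X-100 and 1 mM dithiothreitol. Spin at 150,000 g for two hours at 4°C, then rinse and dissolve in ribosome buffer with 30 mM KCl. Repeat the wash. Finish with three rounds of tenfold dilution in the low-salt buffer and concentration on a 30 kDa filter.

4. Assay the assembled mixture beside a blank and 1.6 and 16 nM NDK, then confirm that fluorescence responds to NDK mRNA.

5. Check yield. Protein may become too scarce to quantify on a gel, so retain some original mixture to check that each isoform is expressed.

The evidence comes from a single laboratory and leaves open whether creatine kinase and myokinase must go. Measure background CTP formation with and without each.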